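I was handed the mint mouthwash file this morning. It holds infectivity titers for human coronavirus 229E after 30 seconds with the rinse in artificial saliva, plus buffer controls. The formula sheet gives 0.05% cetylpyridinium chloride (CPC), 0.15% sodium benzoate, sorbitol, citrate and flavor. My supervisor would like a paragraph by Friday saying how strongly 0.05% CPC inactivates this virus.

My first thought is that nothing else in the bottle should kill much virus, so the result belongs to CPC. But that only asks whether the excipients add activity. They can also take it away. Benzoate weakens CPC, probably by drawing it into micelles, and the shortfall can amount to orders of magnitude in surviving virus. Every replicate would share that bias. Above all, I need to test CPC by itself.

First I'll screen the whole formula for aromatic or hydrophobic anions. Using mM = 10,000 × percent (w/v) / molecular weight, sodium benzoate (144) comes to about 10 mM and CPC (340) to about 1.5 mM. That sevenfold excess makes benzoate my leading suspect. Citrate is much less likely.

Next I'll run the rinse, CPC alone, CPC plus benzoate, and the CPC-free vehicle if I can get it. Concentrations, pH, saliva load and the 30 seconds must all match.

I'll end contact promptly on size-exclusion spin columns, putting controls through them too. Virus recovery and leftover cytotoxicity will tell me the measurable range for each liquid.

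Then I'll calculate log10(control titer / treated titer). If adding benzoate lowers this by more than replicate scatter, I have antagonism. If both arms hit the detection limit, I must shorten contact or dilute before judging.

Finally, I'll see whether my mixture reproduces the rinse. Any remaining gap points to another interaction or a different CPC content.

If Friday comes first, I'll write: "This reduction describes the formulation. Because it contains benzoate, it probably underestimates CPC alone, and a direct comparison is recommended." I won't adjust the number. The evidence comes from limited in vitro work on another virus, so only my own comparison can size the effect here.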